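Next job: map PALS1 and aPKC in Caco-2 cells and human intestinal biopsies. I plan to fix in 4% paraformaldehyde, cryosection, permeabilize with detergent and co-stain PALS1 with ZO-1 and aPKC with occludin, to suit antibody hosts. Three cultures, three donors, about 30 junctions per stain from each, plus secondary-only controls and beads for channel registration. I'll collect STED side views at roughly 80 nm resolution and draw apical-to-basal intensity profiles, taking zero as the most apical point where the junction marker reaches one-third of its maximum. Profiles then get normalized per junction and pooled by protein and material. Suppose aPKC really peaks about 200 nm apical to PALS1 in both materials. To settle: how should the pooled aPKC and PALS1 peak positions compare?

PALS1 is measured from ZO-1 and aPKC from occludin, so any apical-basal gap between those two zeros enters the comparison directly. Erasing the separation would take a gap of about 200 nm. Is that plausible? ZO-1 binds the cytoplasmic tail of occludin at the same tight junction strands. Their spacing is roughly tens of nanometres at most, and runs mainly inward from the membrane, across the profile axis. Occludin can extend down the lateral membrane, but that adds a basal tail, and zero is set on the apical edge, where both markers begin together. They can serve as a common reference.

Beads take care of channel offset, and intensity normalization doesn't move peaks. A 200 nm separation is 2.5 times the resolution, and with about 90 junctions per stain in each material, variation between junctions will mostly broaden the pooled curves.

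Expected result: the pooled aPKC peak lies about 200 nm apical to the PALS1 peak in both Caco-2 cells and biopsies.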